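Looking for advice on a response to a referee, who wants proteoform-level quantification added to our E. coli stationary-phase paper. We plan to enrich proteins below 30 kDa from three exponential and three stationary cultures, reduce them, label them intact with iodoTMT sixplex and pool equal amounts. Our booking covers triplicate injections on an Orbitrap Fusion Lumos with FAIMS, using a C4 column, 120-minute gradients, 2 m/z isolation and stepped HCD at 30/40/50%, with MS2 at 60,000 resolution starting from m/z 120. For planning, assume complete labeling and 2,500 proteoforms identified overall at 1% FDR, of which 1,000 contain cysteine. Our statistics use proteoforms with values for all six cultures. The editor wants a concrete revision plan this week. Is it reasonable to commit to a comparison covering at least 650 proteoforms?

Only cysteine-containing proteoforms carry iodoTMT, so your starting pool is 1,000, and promising 650 means getting all six values for 65% of them. That sounds comfortable, but what supports that rate?

Labeling is complete by assumption. Missingness between runs matters little, because all six cultures are read in the same spectrum. Starting at m/z 120 captures the reporters at 126 to 131, and 60,000 resolution easily separates them. Coisolation can compress ratios, but it does not generally remove values. Some proteoforms may be undetectable in one growth phase, which will use part of your margin, especially if reporter signals are weak to begin with.

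That brings me to the step nobody has measured: whether a spectrum good enough to identify an intact protein also contains six usable reporters. With peptides, the two usually go together. An intact protein spreads collision energy over many more bonds, and may carry only one or two tags. Energies that give informative backbone fragments can therefore release few reporters, while efficient release tends to require harsher conditions that destroy sequence information. Stepping through 30/40/50% might be an adequate compromise, but only part of the ion population sees the top step, and even that may be too gentle. You could obtain all 2,500 identifications and still have far fewer than 650 complete measurements. Triplicate injections improve sampling, but would repeat any systematic shortfall in reporter yield.

This is cheap to find out. Use a small aliquot of labeled pool for one injection in which each precursor gets both your planned scan and a separate high-energy reporter scan, with about 80% as a starting value. Compare the fraction of identified cysteine proteoforms with six adequate channels, then choose the method for the booked runs, allowing for the identifications lost to the extra scan time.

I would not commit to 650 this week. I am confident that the number is unsupported so far, although poor reporter yield is a risk and not an established outcome. Promise the editor a three versus three quantitative comparison of cysteine-containing proteoforms below 30 kDa, and give a coverage figure only after that test injection.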